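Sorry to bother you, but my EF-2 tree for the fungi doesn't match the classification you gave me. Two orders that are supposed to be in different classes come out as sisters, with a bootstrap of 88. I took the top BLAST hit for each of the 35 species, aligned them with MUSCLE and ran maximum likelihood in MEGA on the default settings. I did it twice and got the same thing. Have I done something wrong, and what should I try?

You probably haven't made a serious mistake. A single protein often misplaces fungal orders, even with a bootstrap of 88, so I'd trust the classification for now. Repeating the run only shows that the same data and settings give the same answer. There are three likely causes, and you can check them in about a day.

1. The model may be too simple. MEGA's defaults generally assume that all sites evolve at the same rate, which fits EF-2 badly and can pull fast lineages together. Using amino acid sequences, run Find Best DNA/Protein Models, then rebuild with the winner (probably LG+G or LG+G+I), SPR searching and 500 bootstraps. Suspect this especially if both orders have long branches.

2. EF-2 may have too little signal with this sampling. Add two or three species from each order, plus other orders in both classes, to break up long branches. Root with a close outgroup, since a misplaced root can also create apparent sisters. If support collapses or the orders move, the original pairing was unreliable.

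3. Some top hits may be the wrong sequence. When EF-2 is missing from an annotation, BLAST can return relatives such as Ria1 or Snu114, or a contaminant. Search each sequence back against Saccharomyces cerevisiae, where the best hit should be Eft1 or Eft2, and search any oddities against the full database to check their origin. Expect roughly 840 amino acids, and replace fragments or sequences that align badly.

Do the sequence check first because it's quickest, starting with those two orders, then change the model, then add species. It's also worth checking the names in Index Fungorum, since database records can carry outdated assignments.

If the pairing survives, build separate RPB1 and RPB2 trees for the same species. If they match the classification, report EF-2 as a conflicting gene tree and use several genes for the species relationships. If they also pair the orders, check recent genome-scale studies, as the classification may need updating.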